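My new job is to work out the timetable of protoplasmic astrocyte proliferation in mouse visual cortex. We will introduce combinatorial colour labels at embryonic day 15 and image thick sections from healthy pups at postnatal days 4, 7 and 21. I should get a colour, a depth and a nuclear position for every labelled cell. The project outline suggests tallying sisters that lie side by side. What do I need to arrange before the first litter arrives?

First I need something that reports proliferation directly. Side-by-side sisters, or doublets, make up about a fifth of these astrocytes at all three ages, while clones largely stop expanding after day 7. They also span the cortical depth, whereas newly divided pairs are mostly superficial. A tally would give me too much late division and miss the layer difference.

So I will inject EdU 24 hours before fixing each group. For every animal I will divide EdU-positive labelled astrocytes by all labelled astrocytes, keeping upper and lower layers apart. Ki67 would also serve, provided I do not use a negative stain to date a cell's last division.

Next I need rules for kinship. I will call cells sisters if they lie within 600 µm and share a colour combination seen in under 2% of labelled astrocytes. Sisters closer than the mean nuclear size, roughly 6 µm, will be my doublets. I will state that cutoff and report them as spatial arrangement, including at day 21.

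Do I want to know how sisters separate? If so, I need groups fixed 48 hours after injection too, at both day 4 and day 7. I can then compare three-dimensional distances between EdU-positive sisters at 24 and 48 hours. On average they should move apart at both ages, but less at day 7.

I must be careful when explaining the pairs that remain. Some later sisters probably stall beside each other, though lasting stalling has not been established. Some doublets might instead be one cell with two nuclei, and finding EdU in both would not exclude that.

Neither possibility alters my design. I will order the EdU now, base the timetable on it, and give doublets a figure of their own.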